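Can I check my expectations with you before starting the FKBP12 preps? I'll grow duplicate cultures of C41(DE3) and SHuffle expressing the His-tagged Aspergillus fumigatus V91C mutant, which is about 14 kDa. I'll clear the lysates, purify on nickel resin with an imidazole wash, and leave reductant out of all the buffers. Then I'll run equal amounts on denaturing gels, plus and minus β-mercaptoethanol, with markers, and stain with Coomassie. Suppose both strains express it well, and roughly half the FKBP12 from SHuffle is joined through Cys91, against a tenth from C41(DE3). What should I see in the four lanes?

Your disulfide will survive SDS and heating but be broken by β-mercaptoethanol, so the comparison is between a 14 kDa monomer and a roughly 28 kDa dimer. Coomassie reports approximately mass, so a 5 µg load would split into about 2.5 µg of each for SHuffle, and 4.5 µg monomer plus 0.5 µg dimer for C41(DE3). All are comfortably above a detection limit of roughly 0.1 µg.

A nickel-binding host protein could run near 28 kDa. To mimic your SHuffle dimer, though, it would have to rival a well-expressed, washed target in abundance and also disappear on reduction. That is unlikely, and a matching gain at 14 kDa would argue strongly against it.

Reductant won't run out either, since 5% β-mercaptoethanol is about 0.7 M against tens of micromolar protein. It can diffuse into neighbouring lanes, however, so leave a gap between reduced and unreduced samples.

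Without reductant, you should see two bands of similar intensity at about 14 and 28 kDa for SHuffle, and a strong 14 kDa band with a faint 28 kDa band for C41(DE3). The SHuffle dimer should be about five times stronger than the C41(DE3) one. With reductant, both should give essentially a single 14 kDa band of equal intensity, roughly double the unreduced SHuffle monomer and only slightly stronger than the unreduced C41(DE3) monomer.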